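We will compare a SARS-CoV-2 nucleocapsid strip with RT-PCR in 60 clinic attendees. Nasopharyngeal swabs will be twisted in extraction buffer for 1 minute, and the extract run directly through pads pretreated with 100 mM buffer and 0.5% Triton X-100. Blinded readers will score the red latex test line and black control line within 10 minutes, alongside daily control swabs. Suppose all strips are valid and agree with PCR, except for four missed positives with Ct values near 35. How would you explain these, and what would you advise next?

The useful clue is that all four misses sit near Ct 35. PCR amplifies its target, whereas your strip needs enough nucleocapsid to build a visible latex line. Ct values vary between assays, but 35 represents roughly a thousandfold less RNA than 25, and visual strips commonly lose sensitivity somewhere around 25 to 30.

I would still consider the sample itself. Strips are usually worked up with purified antigen in clean buffer, and they rely on a thin liquid, accessible antigen and a pH that suits the antibodies. A swab brings mucus and sometimes blood or nasal spray, which could slow flow or weaken binding. Your extraction dilutes these, the pad buffer steadies pH, and Triton helps wetting and antigen release, so the extract should have the properties needed. Valid control lines argue against serious flow failure, although neither they nor clean control swabs exclude modest inhibition.

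For interference to be the main explanation, those four samples would have needed detectable antigen in the first place, which is unlikely at that Ct. I would also expect some misses among stronger positives, or false lines among negatives, and you have neither. Excess antigen causing a hook effect is similarly implausible with so little RNA.

I would explain these as low-load samples below the strip's detection limit, from very early infection, late infection or a sparse swab. Keep them as false negatives, and report sensitivity overall and by Ct band, alongside specificity. Nothing here calls for reformulating the buffer. Manage the four according to their PCR results and symptom timing, since one high Ct cannot tell you whether load is rising or falling. Advise PCR or a repeat strip after about 48 hours when suspicion persists despite a negative result, and move on to a larger evaluation with more samples between Ct 25 and 35 to locate the cutoff.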